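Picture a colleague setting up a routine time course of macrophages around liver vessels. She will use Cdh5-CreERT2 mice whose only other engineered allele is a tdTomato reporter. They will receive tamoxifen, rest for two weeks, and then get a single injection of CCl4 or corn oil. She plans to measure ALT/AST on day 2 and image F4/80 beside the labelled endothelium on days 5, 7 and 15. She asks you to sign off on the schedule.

I would approve it. Giving tamoxifen ahead of CCl4 becomes a problem when the resulting deletion changes how much damage the liver takes. With floxed Wls, for example, this driver and this timing prevent visible injury from a single dose, leaving no lesion whose repair could be followed.

Her mice carry only the driver and a reporter. Recombination turns on a fluorescent label, while Wls and liver zonation remain intact. She can expect the usual pericentral injury, with raised enzymes on day 2 and perivenous macrophages on day 5. Labelling first also serves her purpose, because it marks the endothelium that was present before the damage occurred.

For the analysis, she should keep imaging settings constant, measure F4/80-positive area within a fixed distance of the central veins, and average the fields to obtain one value per animal. Comparing those values with the oil group on each day will show how the infiltrate changes during recovery. She should run the time course as written.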